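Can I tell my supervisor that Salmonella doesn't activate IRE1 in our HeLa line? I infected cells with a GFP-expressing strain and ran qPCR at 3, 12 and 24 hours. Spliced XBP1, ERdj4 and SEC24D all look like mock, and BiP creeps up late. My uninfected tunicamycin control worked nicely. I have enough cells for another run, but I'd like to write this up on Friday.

**Best answer:** Use those cells for a phospho-IRE1 blot, because so far you can only say "undetermined". Your three flat transcripts all depend on RTCB joining XBP1 RNA after IRE1 cuts it. Salmonella can reduce that ligase while IRE1 is phosphorylated and signalling to JNK. Your uninfected control wouldn't reveal this, and BiP isn't specific to IRE1.

Take RNA and protein at 1, 4, 8 and 24 hours, with phosphatase inhibitors in the protein buffer. Don't skip the first hour, as phosphorylation can weaken later. Divide the phospho-Ser724 signal by total IRE1, then divide that by the equivalent mock value for each harvest. Probe RTCB and phospho/total JNK as well. Independent IRE1 siRNAs will verify your band and show whether JNK activation needs IRE1.

If phosphorylation consistently rises beyond replicate noise, write "IRE1 activated, XBP1 splicing not induced". That doesn't prove RNA cleavage, and blaming RTCB would take a rescue experiment. If both readouts are flat and your controls work, report no detectable activation. Not every lab sees this split, so check it in your own line.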